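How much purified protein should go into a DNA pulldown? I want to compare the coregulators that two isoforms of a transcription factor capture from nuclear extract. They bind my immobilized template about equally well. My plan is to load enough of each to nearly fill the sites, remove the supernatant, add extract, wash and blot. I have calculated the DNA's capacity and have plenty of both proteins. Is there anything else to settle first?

**Best answer:** Let coactivator recovery set the amount, separately for each isoform. Recovery can rise and then drop with added factor, even below DNA capacity, and similar binders can peak several-fold apart. An overloaded strong recruiter may therefore look weak. Removing the supernatant is no guarantee, since bound factor can come off in the extract. It might then soak up coactivators, although that explanation is untested.

Fix your DNA, extract, volume, incubation and washes. Take each isoform through the entire pulldown in twofold steps, say 0.06 to 4 µg, with a no-factor control and any required agonist. Blot for an established coactivator of both, a second known coactivator, retained factor through a shared epitope, and a factor-independent bead-binding protein as loading control.

Pick the lowest input giving near-maximal recovery of the first coactivator above background, and confirm that the second recovers well. Extend the series if an endpoint wins.

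Compare these inputs on one gel, in three independent pulldowns. Report absolute recovery and (coregulator signal − no-factor signal) / retained factor. Evidence for the decline is narrow, so titrate each new system.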